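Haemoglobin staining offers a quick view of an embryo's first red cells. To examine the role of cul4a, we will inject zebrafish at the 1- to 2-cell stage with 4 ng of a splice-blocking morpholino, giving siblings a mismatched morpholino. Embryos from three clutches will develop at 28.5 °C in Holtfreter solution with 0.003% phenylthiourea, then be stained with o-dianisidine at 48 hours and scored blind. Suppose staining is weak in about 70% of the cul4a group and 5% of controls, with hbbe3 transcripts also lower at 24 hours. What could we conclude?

O-dianisidine reports the peroxidase-like activity of haem, so the first question is whether the procedure could weaken staining without affecting red cell development. Phenylthiourea at 0.003% is about 0.2 mM, a routine concentration that permits strong staining. Both groups receive it, and only 5% of controls stain weakly, so it cannot by itself explain a 65-point gap.

Timing and circulation deserve more thought, since injected embryos can lag, and poor flow can strand red cells away from the yolk. Haemoglobin staining is normally well established by roughly 30–36 hours, so a lag would need to approach half a day to leave most embryos pale at 48 hours. That would be obvious on staging. Lower hbbe3 at 24 hours, around the onset of circulation, also argues for deficient production over redistribution or later bleeding.

Dose matters in both directions. Four nanograms is roughly 0.5 pmol, or 300 billion molecules. Even shared among several hundred thousand cells, that far exceeds the likely transcript number, so the morpholino should not run out within two days. Maternal spliced RNA escapes it, but would soften the phenotype. The same excess permits off-target binding and p53 activation, which a mismatched sequence does not fully control. At this ordinary dose, general toxicity sufficient to affect 70% of embryos would usually also produce head necrosis or stunting, although a subtler off-target effect remains possible.

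The result would therefore show that the morpholino impairs primitive erythropoiesis, with less embryonic globin RNA and less haemoglobin, and would support a role for cul4a in that process. It would not distinguish fewer red cells from poorer differentiation, or establish a direct action within those cells. Confirming mis-splicing by RT-PCR and rescuing with cul4a mRNA, or reproducing the phenotype in a mutant, would make the gene assignment firm.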